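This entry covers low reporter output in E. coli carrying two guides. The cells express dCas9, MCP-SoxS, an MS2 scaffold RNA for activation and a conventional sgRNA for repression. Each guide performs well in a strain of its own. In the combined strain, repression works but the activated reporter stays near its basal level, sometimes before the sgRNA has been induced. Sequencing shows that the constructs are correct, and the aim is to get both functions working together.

Most people first add dCas9 or shorten the sgRNA spacer. Expect only partial relief. Extra dCas9 is toxic at high levels, and trimming four bases does not rescue activation when both guides regulate one gene.

The likely cause is that plain sgRNA takes dCas9 away from the scaffold RNA, even when it has no target or comes only from promoter leak.

**Rebuild the repressor on the activator's MS2 scaffold.** Aim it downstream of the promoter, where it still represses despite recruiting SoxS. Keep the activator about 81 bases upstream of the transcription start. Provide MCP-SoxS for both, watching for increased background, and use tight promoters at moderate strength.

Some mixed designs work, and the mechanism is inferred, so test your system. Measure output with no guide, each guide and both, confirming repression at your chosen site. Repeat with the repressor's binding site absent. If induction still lowers activation, reduce that guide's expression while preserving repression. If activation is weak only when the site is present, even without induction, suspect leak.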